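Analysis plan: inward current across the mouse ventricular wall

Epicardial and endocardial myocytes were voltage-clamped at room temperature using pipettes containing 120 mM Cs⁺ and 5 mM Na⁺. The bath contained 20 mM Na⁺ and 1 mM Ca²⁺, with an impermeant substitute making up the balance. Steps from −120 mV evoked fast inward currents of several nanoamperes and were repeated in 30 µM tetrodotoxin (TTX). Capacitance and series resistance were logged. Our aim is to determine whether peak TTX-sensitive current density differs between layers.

We will use standard TTX subtraction on the recordings as collected. Internal Cs⁺ compromises that approach when a tiny Ca²⁺ current is measured in a Na⁺-free bath, since Cs⁺ efflux through the same channels can hide it. Such experiments need impermeant N-methyl-D-glucamine in the pipette. Our bath supplies 20 mM Na⁺, and the resulting Na⁺ current dwarfs Cs⁺ efflux near the inward peak. The caesium solution is appropriate.

We will first check each recording for stable leak and adequate voltage control. Voltage error will be estimated as peak current multiplied by uncompensated series resistance, with the same acceptance limit applied to both layers.

For accepted cells, we will subtract each TTX trace from its matching control, measure the inward peak and divide by capacitance. Individual current–voltage curves will be reviewed before pooling. The layers will then be compared using a mixed model that accounts for repeated voltages within cells and for cells within animals. We will report the result as a difference in Na⁺ current density, with a confidence interval.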